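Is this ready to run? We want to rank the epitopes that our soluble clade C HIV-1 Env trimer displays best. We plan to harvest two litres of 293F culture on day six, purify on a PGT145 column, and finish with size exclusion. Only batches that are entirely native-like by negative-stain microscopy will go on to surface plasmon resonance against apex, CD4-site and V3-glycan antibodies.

Best answer: Most people would ask about misfolded trimers, but your microscopy requirement covers gross misfolding.

My concern is that you keep part of a mixture and then describe the whole. Whenever the chance of being kept varies with composition, the product gives a distorted account of the input. Soil scientists meet this when they rinse salt from a mineral fraction: organic carbon leaves too, and the clean residue understates what the soil held.

Your rinse water is the flow-through. Env trimers vary in their glycans, and PGT145 may recognise only about half of them. You could therefore mark an epitope as poor on the construct when it is merely poor on the molecules you kept.

The column can shift binding well away from the apex that it grips, even when everything looks native, probably through those glycan differences. In one clade C trimer, PGT145 material binds less VRC01 (CD4 site) and PGT121 (V3 glycan) than PGT151 or 2G12 material does. Your genotype may differ in both direction and size.

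So divide one harvest among PGT145, PGT151 and the less selective 2G12, record the yields, and use identical size exclusion. Probe all major epitope clusters at matched capture levels, without normalising to a supposedly constant distant site. Read binding level separately from dissociation, and rank the epitopes for each column.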